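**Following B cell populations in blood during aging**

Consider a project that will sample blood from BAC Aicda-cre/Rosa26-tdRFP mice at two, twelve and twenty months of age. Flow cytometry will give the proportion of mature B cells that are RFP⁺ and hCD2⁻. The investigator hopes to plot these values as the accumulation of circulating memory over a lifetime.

Such a curve need not represent memory alone. In the spleens of young, unimmunized mice with this driver and Rosa26-LacZ, transitional T2 and mature B cells are labeled about equally often. Results differ by laboratory, and other reporters, tissues and ages may behave differently.

Begin by comparing splenic CD93⁺ T2 and mature-cell labeling in about three unimmunized mice per age. Negligible T2 labeling with good germinal center labeling supports the simple count. Where T2 labeling is substantial, require independent evidence, trying class switching or memory surface markers first, and accept some undercounting.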